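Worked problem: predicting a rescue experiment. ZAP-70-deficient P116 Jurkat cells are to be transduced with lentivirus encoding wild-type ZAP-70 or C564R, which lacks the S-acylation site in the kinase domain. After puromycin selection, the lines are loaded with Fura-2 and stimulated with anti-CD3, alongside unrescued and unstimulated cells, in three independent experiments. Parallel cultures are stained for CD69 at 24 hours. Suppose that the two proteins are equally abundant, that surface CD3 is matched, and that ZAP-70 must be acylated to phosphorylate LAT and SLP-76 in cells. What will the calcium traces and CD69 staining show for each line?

Picture what one of your cells goes through. After selection it carries a steady supply of ZAP-70. It takes up Fura-2, is washed and waits while the dye de-esterifies, with its receptors still unengaged. Nothing in an ordinary loading period should erase the difference between the lines, because wild-type protein can be acylated as needed and the mutant has no cysteine there to modify.

Within seconds of anti-CD3 arriving, Lck phosphorylates the receptor ITAMs and ZAP-70 docks through its SH2 domains, which both versions retain. Wild-type protein then phosphorylates LAT and SLP-76, PLCγ1 makes IP3, and the stores empty and trigger calcium entry. Over the following hours, diacylglycerol and Ras signalling induce CD69. On your premise, the mutant stalls before LAT and SLP-76, so both branches fail. P116 cells also lack appreciable Syk, leaving little in the way of a bypass.

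You might wonder whether a bulky, charged arginine damages the kinase in its own right. That is possible, and equal abundance doesn't prove equal activity. But to change the prediction, the substitution would have to restore signalling without acylation, and a damaged kinase would only fail at the same step. It matters if you later use this mutant to prove that the lipid is responsible, when an in vitro kinase assay and a C564S comparison would help. Here that requirement is given.

You should see the wild-type line's 340/380 ratio rise within a minute or two, peak and settle to an elevated plateau, with clear CD69 induction at 24 hours. The C564R line should resemble unrescued P116, with a flat or nearly flat trace and CD69 near background. Unstimulated cells of every line should stay at baseline on both measures.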